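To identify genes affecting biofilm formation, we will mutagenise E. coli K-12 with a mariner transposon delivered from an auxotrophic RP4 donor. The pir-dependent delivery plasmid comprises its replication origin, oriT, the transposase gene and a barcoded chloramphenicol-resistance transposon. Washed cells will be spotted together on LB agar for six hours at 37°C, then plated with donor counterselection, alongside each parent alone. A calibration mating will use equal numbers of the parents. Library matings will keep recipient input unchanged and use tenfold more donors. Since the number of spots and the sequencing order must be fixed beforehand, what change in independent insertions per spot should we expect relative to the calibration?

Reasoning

Independent insertions require recipients to receive the plasmid, undergo transposition and survive until selection. Ten times more donors would give ten times more mutants only if donor contact were limiting and additional contacts were harmless.

In a dense spot with equal parental numbers, many recipients already touch a donor, so saturation alone should keep the gain well below tenfold. Extra donors also compete for nutrients and space. Plasmid replication should not inflate the count because ordinary K-12 lacks pir, and the single-parent plates cover donor escape and spontaneous resistance. Any supplement the donor needs must be available at either ratio.

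Recipient survival is less secure. Repeated engagement by conjugation machinery can damage the envelope and kill a cell, the phenomenon called lethal zygosis. A recipient acquiring complete RP4 gains entry exclusion, which limits further mating. Here the transfer and exclusion genes remain in the donor, and the listed delivery plasmid carries no exclusion function. Even a successfully mutagenised recipient therefore stays open to repeated mating for six hours, and at ten donors per recipient it will be largely surrounded by them.

Neither parent plated alone would reveal this killing, and the equal-ratio calibration may experience little of it. Reporting mutants per surviving recipient could even suggest an improvement while the absolute number per spot falls.

The planning expectation should be no increase, with a real risk of fewer independent insertions than in the calibration. A tenfold gain is very unlikely, while the occurrence and size of a decline are less certain and depend on the strains. Since the order must be fixed in advance, keep the library matings at the calibrated equal ratio and scale by adding spots, estimating yield from distinct barcodes because colonies can include siblings. If the donor excess must stay, calibrate at that ratio first, counting total surviving recipients as well as mutants.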